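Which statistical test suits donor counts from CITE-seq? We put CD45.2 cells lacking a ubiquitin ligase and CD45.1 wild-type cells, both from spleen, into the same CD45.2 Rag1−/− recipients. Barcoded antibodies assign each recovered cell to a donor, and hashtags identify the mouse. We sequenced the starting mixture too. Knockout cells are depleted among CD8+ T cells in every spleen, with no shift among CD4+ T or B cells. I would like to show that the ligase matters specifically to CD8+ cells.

Most people would begin by aggregating counts per mouse and testing whether the CD8+ donor ratio shifts more than the CD4+ ratio. That test can be highly significant with two normal donors. In this host, wild-type CD45.1 cells can become two to ten times as numerous as wild-type CD45.2 cells in the CD8+ compartment alone. Sequencing will record that imbalance just as flow cytometry would.

Your model needs another arm. Repeat with both knockout and wild-type littermate CD45.2 donors, holding the CD45.1 competitor, recipients, sex, dose and collection day constant. For each mouse and cell type, divide CD45.2 counts by CD45.1 counts, normalize to the corresponding starting ratio and take log2. Fit that value against genotype, with experiment as a blocking factor. The genotype coefficient and its confidence interval answer your question.

The skew has been described by just one group and its cause is unsettled, so the new arm is also your check on whether it occurs in your colony. Your current data cannot separate the ligase from congenic background.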